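Fitting the random permeable barrier model to muscle radial diffusivity often involves fixing free diffusivity, D0, to axial diffusivity (AD). Too high a D0 lowers estimated fibre diameter and raises permeability, and too low a D0 does the reverse. In simulated signals, expect diameters roughly 30 µm too small with D0 0.3 µm²/ms too high, and roughly 100 µm too large with it equally low. Realistic outputs don't validate a fit, because random parameters from plausible ranges also produce them.

**Why**

The membrane time scale τ and density parameter ζ compensate for a wrong D0, biasing diameter, 2√(D0·τ)/ζ, and permeability, √(D0/(4τ)). Once τ is confined, permeability mostly follows D0, and therefore AD. Freeing τ doesn't rescue permeability, which is poorly recovered even with the correct D0.

**What to do**

1. Fit region-averaged radial diffusivity with all three parameters free, by least squares or dictionary matching. In healthy legs at 3 T and diffusion times of 30–710 ms, expect D0 near 0.9 times AD averaged over times above 50 ms. AD may overestimate D0, or the fit may underestimate it.
2. For voxelwise maps, dictionary matching with D0 fixed at your fitted ratio times AD is workable, though not established as more accurate than using AD itself. Diameter maps become less noisy than with free fits, but in simulation even a correctly fixed D0 doesn't recover diameter better.
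3. Constrain τ too, because fixing D0 alone drives it toward its upper bound in these maps. One workable range is 350–750 ms. This smooths maps and, in simulation, roughly halves the permeability error from an excessive D0. It also compresses permeability's range and leaves most of the diameter bias.
4. Refit the regional curves with D0 fixed at AD, at the fitted ratio and below it. A shared D0 error preserves diameter rankings, but too high a value shrinks differences and too low a value inflates them. AD differs between muscles and sexes, and the error need not be shared, so also compare rankings with the free fits.

**Limits**

The 0.9 ratio rests on one scanner. Neither it nor the τ range is established for other protocols or diseased muscle. Check both against cohort averages of your regional fits, since individual τ estimates scatter widely, and try recalibrating first if they disagree.

**Decision**

Don't interpret permeability from these fits physiologically. If a diameter difference keeps its direction across D0 choices and free fits, report that direction and how its size depends on D0. Otherwise, treat it as unresolved.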